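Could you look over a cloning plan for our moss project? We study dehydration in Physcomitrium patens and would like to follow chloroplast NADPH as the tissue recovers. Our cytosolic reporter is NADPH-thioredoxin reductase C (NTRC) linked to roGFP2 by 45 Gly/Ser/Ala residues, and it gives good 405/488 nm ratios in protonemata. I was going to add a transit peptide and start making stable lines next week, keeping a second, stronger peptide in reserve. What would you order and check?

A quick transfer could leave you with lines that report nothing from the stroma, and you might wrongly blame the transit peptide. This sensor can fail to accumulate in chloroplasts with a 45-residue linker, however well it works in the cytosol. With 30 residues it reaches plant chloroplasts and has essentially the same NADPH response in vitro, so I would change the length first.

1. Make your main construct from the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order.

2. Order your present length with that same peptide for comparison. Regard the stronger peptide, or any change in linker composition, as an untested extra.

3. Express both transiently and compare their fluorescence with chlorophyll before committing to stable lines. A diffuse cytosolic glow points to failed targeting. No glow is ambiguous, because poor expression or degradation could also explain it. Protease protection on isolated chloroplasts can provide firmer evidence of import.

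4. Take forward a version that localizes and still senses. Challenge its purified dimer with NADPH, as the monomer will not respond, and perturb NADPH supply in the moss. Prepare a control with an identical linker and serines replacing all four NTRC active-site cysteines. That mutant still reacts to dithiothreitol and peroxide, so those reagents cannot demonstrate NADPH sensing.

5. Establish fully reduced and fully oxidized 405/488 nm ratios inside the chloroplasts. During recovery experiments, image untreated tissue on the same schedule to detect drift.

Please don't take 30 as a universal cutoff. The support is qualitative, from one sensor with two linkers, and nobody has separated length from exact sequence or established the mechanism. Your transient comparison will show whether it carries over to moss. Your cytosolic lines can stay as they are.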